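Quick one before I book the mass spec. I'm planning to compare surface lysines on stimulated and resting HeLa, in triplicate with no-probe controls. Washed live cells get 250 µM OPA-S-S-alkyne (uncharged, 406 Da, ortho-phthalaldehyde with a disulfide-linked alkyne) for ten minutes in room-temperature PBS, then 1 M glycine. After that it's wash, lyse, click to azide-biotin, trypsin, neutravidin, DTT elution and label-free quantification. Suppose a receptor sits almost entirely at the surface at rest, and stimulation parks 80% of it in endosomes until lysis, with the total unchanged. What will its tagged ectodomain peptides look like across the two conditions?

My first question is whether a small, uncharged probe could reach the receptor inside endosomes, which would flatten the difference. It may well cross the plasma membrane. But the internalised ectodomain faces the endosomal lumen, so the probe must also survive the cytosol and cross a second membrane. Phthalaldehyde reacts quickly with the abundant amines and thiols there, and any disulfide cleavage by glutathione removes the alkyne. To turn a fivefold drop into a twofold one, endosomal receptor would have to label nearly 40% as efficiently as surface receptor. That seems unlikely in ten minutes.

Could trafficking blur things instead? Uptake and recycling are slowed at room temperature, and newly engulfed probe would reach only some of the existing endosomes. If a tenth of the internal pool became labelled, I would see 28% of the resting signal instead of 20%, which leaves the conclusion intact.

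I also need the disulfide to survive until elution. That means keeping DTT and TCEP out of the lysis, click and digestion steps, and using ascorbate with a copper ligand for the click.

So I expect the tagged ectodomain peptides to fall together to roughly a fifth of their resting intensity, a log2 change near −2.3 or slightly smaller in magnitude. Weak ones may drop below detection after stimulation. With total receptor unchanged, that shared fall reflects loss from the surface, so I would not read it as altered reactivity of individual lysines.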